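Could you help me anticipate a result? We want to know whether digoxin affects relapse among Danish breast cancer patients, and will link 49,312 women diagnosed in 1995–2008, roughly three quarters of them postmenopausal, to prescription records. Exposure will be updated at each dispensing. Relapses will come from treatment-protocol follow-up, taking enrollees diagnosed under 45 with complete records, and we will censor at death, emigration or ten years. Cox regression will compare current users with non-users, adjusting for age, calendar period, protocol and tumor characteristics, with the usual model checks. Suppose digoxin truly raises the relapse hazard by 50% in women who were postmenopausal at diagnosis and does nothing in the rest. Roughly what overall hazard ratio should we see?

If all 49,312 women were analysed, you would expect a hazard ratio near 1.5, because digoxin is mostly prescribed to older people and nearly all users would be postmenopausal. But your relapse data cover only enrollees diagnosed under 45. With menopause typically occurring around 51, probably only a few percent of them were postmenopausal at diagnosis. Those who reach menopause later, including through chemotherapy, still belong to your unaffected group.

The cutoff therefore removes almost everyone in whom the drug acts, and adjusting for age cannot recover their effect. It also removes nearly all the users, leaving perhaps a handful, with few or no relapses while exposed. To detect the increase, you would need relapse follow-up for the older women and an estimate by menopausal status at diagnosis.

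As designed, the underlying hazard ratio will be about 1.0, and your estimate could land far from that by chance, with a very wide interval, if it can be estimated at all.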